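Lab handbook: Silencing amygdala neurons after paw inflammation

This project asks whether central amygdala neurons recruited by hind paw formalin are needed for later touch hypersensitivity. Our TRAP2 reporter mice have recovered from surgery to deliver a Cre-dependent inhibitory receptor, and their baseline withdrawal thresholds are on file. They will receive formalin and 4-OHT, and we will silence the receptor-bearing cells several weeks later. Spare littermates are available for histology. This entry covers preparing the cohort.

The usual first choice is to give 4-OHT an hour after formalin, near peak Fos. That risks putting the receptor into neurons excited by handling and the needle, so any effect of silencing could reflect those cells. Plan on five hours, when the injection response has faded and formalin-driven activity persists.

1. Habituate mice for five days, and house them singly from three days before labeling until one day after, to reduce unrelated activity. Avoid general anesthesia during labeling because it activates the central amygdala.
2. Prepare fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80. Use 50 mg/kg intraperitoneally. Oil releases the drug differently and needs its own timing check.
3. Settle the delay in littermates first, because recombination cannot be undone. Run formalin and saline at two and five hours, plus 4-OHT alone. Take the delay that brings saline near the 4-OHT baseline while formalin stays high, even if another yields more cells. This step matters most, since a saline control cannot tell you which cells in a formalin mouse were wrongly captured.
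4. Count each hemisphere and subdivision separately at matched rostrocaudal levels, because pooling can hide a localized response.
5. Confirm that treatment leaves primary visual cortex labeling unchanged. Then divide each mouse's amygdala cell density by its visual cortex density to correct for individual background.
6. Verify that this ratio is higher after formalin than saline. Use mice as replicates, since sections from one brain are not independent.
7. Label the behavioral cohort, including saline controls, at the verified delay so that the same contrast applies.

Evidence for five hours is preliminary, which is why we pilot it. Late dosing also favors cells active as sensitization develops, so the silencing results may say little about cells active only during acute pain.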